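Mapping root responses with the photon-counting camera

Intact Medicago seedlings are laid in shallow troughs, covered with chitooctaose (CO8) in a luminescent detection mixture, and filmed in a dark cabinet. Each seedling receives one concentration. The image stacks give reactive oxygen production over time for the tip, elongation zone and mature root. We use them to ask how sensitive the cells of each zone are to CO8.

Dim tissue is not necessarily insensitive. Medicago chitinases can halve the available CO8 in around 10 minutes, so the camera records a response to a shrinking dose. Step 3 does most to prevent this.

1. Settle seedlings overnight with their roots in equal volumes of water, so that handling responses fade.
2. Give half the troughs 1 mM acetazolamide for 30 minutes to suppress chitinase activity. Give the others solvent at the same pH. Target 0.1% DMSO throughout and check for undissolved material.
3. **Maintain 1 mM acetazolamide in the treated troughs while filming.** Put it directly in the replacement solution with CO8, 0.5 mM L-012 and 10 µg/mL horseradish peroxidase. Roots can go on secreting enzymes after a soak or rinse, so continued inhibition preserves more elicitor and supports a brighter burst.
4. Start the camera immediately and collect about 40 minutes to capture the entire response.
5. Test approximately 0.1 nM to 10 µM under each treatment, widening the range if a plateau is missing. Remove background using the same zone in treatment-matched seedlings without CO8.
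6. For each zone and treatment, fit light = bottom + (top − bottom)/(1 + (EC50/dose)^h), where h is the Hill slope. Let maxima differ so that brightness is not mistaken for sensitivity. Present both EC50 values as apparent, because protection is partial. How far they will differ is not established.
7. Check that loss actually slows by analysing timed samples from both treatments by MALDI-TOF in 2,5-dihydroxybenzoic acid. Also screen the stock for short fragments.
8. Film flg22-treated roots and root-free peroxide mixtures with and without the drug. It also acts on carbonic anhydrases, and differences here suggest effects beyond CO8 protection.

Use uninhibited roots alone if loss proves negligible or you want the natural pattern, including degradation.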